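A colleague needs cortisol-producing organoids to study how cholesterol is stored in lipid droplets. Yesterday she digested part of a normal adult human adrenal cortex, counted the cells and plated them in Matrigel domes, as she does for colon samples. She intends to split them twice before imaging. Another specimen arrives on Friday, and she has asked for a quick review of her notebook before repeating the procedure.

Adult adrenocortical cells have limited capacity to divide and form organoids by self-assembly. Domes probably hinder that process, and she should expect adherent growth followed by loss of most cells at splitting. On Friday she should coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, wash twice with PBS, and seed about 30,000 cells per well in matrix-free organoid medium. Floating cultures expand until roughly passage three, which covers her imaging. The evidence against domes is qualitative, so she can check by comparing recovery after passaging with yesterday's plate.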